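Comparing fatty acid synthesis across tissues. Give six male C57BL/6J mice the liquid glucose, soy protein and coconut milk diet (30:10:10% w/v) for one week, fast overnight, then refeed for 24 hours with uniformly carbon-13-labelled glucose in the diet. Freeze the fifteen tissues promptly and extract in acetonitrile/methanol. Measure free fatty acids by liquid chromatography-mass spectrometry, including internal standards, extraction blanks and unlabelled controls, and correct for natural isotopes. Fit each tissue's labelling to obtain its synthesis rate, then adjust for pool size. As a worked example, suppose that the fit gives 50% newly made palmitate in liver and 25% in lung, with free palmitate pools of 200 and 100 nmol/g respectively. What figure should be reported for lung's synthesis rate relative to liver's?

The arithmetic seems simple. Multiplying the newly made fraction by pool size gives 100 nmol/g in liver and 25 nmol/g in lung, a ratio of 0.25. Allowing for first-order approach to complete replacement gives rate constants of 0.69 and 0.29 per day, and a ratio of about 0.21. Both calculations assume that labelled palmitate was made in the tissue where it was found.

Over 24 hours, that assumption is unsafe. A mouse refed with abundant glucose makes fatty acids rapidly in liver and adipose tissue. The liver exports them in lipoprotein triglyceride, and circulating fatty acids and triglycerides turn over within minutes. Lung takes up both, and imported palmitate retains its label. If half of the lung's pool came from a supply labelled like liver, it would be 25% newly made with no local synthesis at all. Lung does synthesise palmitate for surfactant, but these data cannot separate that from import, which could account for much of the signal. Blanks and natural isotope correction do not address this.

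The free pool is also a small, rapidly exchanging intermediate. Most new palmitate is esterified or exported, especially in liver. After a day, free palmitate labelling largely reflects the mixture of sources feeding it, so multiplying by its concentration does not recover synthetic flux. That error could be large and need not cancel between tissues.

No relative synthesis rate should therefore be reported from these measurements. The supportable statement is that lung has half the newly made fraction and one quarter as much newly made free palmitate per gram at 24 hours, with its site of synthesis unknown. Estimating local rates requires a short labelling time course, roughly within the first hour, measuring total saponified palmitate, precursor enrichment and plasma lipid labelling. Labelling lung slices would independently test local synthetic capacity.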